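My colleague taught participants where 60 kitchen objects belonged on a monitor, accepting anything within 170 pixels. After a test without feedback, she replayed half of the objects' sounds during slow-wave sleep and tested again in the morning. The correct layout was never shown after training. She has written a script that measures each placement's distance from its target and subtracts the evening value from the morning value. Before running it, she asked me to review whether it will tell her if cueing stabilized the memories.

A null result from this script could be mistaken for an ineffective cue. Suppose the kettle is placed 120 pixels off in the evening and slips 50 pixels at right angles to that offset overnight. It ends up 130 pixels off, so the script records just 10 pixels of forgetting. Using baseline error as a covariate cannot restore the missing direction.

Loose training leaves people with their own slightly wrong locations, and those are presumably what the sounds reactivate. She should make drift her primary score: sqrt((morning x − evening x)² + (morning y − evening y)²).

First, she should drop evening errors over two standard deviations above each participant's mean and match the conditions on evening error. With conditions pooled, mean drift should be below mean morning error for most people. If it is not, error is safer. If it is, she should test each person's uncued minus cued mean drift against zero across the group, with positive values indicating stabilization.

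She should report error too, since stable memories can be wrong and drift's sensitivity advantage remains tentative.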